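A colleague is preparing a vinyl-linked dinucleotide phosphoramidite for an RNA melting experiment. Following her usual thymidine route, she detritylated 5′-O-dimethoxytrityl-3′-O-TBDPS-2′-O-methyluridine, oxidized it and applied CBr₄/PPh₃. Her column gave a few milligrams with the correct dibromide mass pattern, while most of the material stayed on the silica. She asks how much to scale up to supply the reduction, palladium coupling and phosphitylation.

The uracil still had its free NH when the aldehyde formed. Thymidine tolerates that, but 2′-O-methyluridine largely becomes unusable polar material, perhaps through reaction between base and aldehyde. Scaling up would multiply the loss.

She should first benzoylate N3 of the tritylated compound (1.5 equivalents of benzoyl chloride, 1.8 of diisopropylethylamine, pyridine, room temperature, 3–4 hours), then detritylate, oxidize and olefinate. She should budget about three moles of tritylated precursor per mole of dibromo-olefin, plus a pilot. The benzoyl stays through phosphitylation and leaves during the oligonucleotide's final ammonia treatment.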